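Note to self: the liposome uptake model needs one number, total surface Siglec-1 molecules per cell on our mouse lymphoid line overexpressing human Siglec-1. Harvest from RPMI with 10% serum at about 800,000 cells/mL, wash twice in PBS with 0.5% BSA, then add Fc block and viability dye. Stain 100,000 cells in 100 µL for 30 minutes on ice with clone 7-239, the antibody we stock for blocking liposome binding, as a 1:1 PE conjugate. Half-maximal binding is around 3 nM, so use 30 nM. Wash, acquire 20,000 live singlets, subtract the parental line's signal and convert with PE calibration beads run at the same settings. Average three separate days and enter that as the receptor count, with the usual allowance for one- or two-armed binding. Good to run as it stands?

The beads will tell me how much PE is bound, so I need bound antibody to track total receptor. At 30 nM with half-maximal binding at 3 nM, simple occupancy is about 91%, a small shortfall beside the allowance for valency. Depletion looks unlikely too. The tube holds 3 pmol, or about 18 million antibodies per cell, ample even for an assumed million receptors. Ice limits internalization, while Fc block, viability gating and parental subtraction cover background.

But what does this antibody find when it reaches the receptor? I stock it because it blocks liposome binding, so its epitope probably overlaps or adjoins the sialic acid binding site. That site sits on a lymphoid cell covered in sialylated glycans. Washing removes serum glycoproteins but leaves those neighbors, whose high local concentration can compensate for weak affinity. If antibody excludes ligand, ligand on the same cell may also exclude antibody. Siglec-1 is long and reaches farther beyond the glycocalyx than other Siglecs, which helps, but does not guarantee that it is free when overexpressed on this host.

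Does the tenfold excess settle that? It would if the 3 nM value came from these cells and all receptors exchanged quickly. However, a pool that stays engaged during 30 minutes on ice could be missing from an apparently good plateau. Neither the parental line nor three repeat days would reveal it. I therefore risk entering accessible receptors where the model asks for the total, and I cannot infer the size of the gap.

I am confident this deserves one comparison before the three-day series, though masking is not established. I will stain sialidase-treated and mock-treated cells side by side, with matching parental controls, and confirm desialylation by lectin staining. If the specific signal is unchanged, I will run the protocol as written. If it rises, I will take the total count from desialylated cells.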